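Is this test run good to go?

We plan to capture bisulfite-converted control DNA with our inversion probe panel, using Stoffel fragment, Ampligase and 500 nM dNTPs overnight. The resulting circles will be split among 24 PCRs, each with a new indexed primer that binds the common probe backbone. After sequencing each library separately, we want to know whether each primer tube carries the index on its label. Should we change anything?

Best answer

Your fill is driven fairly hard, and reactions pushed beyond their optimum can favour side products. In this capture, more dNTP can mean fewer inserts, leaving mainly empty or chimeric products. The cause is uncertain and labs' results are mixed. Anyone wanting methylation calls should start at 5–50 nM for 16 hours near 50 °C, and check insert fraction and coverage in a pilot.

But that loss matters only if your answer lies in the insert. Yours lies in the index, which the PCR primer supplies. An empty circle has the same backbone as a filled one and receives the same index. Run it as planned, and compare each library's index reads with the label on its tube.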